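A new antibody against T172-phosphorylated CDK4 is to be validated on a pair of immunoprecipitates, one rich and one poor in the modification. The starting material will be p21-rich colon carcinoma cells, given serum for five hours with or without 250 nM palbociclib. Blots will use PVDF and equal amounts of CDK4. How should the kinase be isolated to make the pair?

The low standard here depends on a treatment, and on an isolation step that selects among a protein's complexes. When treatment rearranges those complexes, a modification may decline in one subset and persist in a broader collection. Two isolation methods that overlap heavily in control cells can then yield quite different material.

Cyclin D1 would be the customary handle, and most of its CDK4 ordinarily carries p21. But it also brings down p21-free kinase, which is probably where the phosphorylated form resides after palbociclib. Both standards would give a strong band, and a good antibody might be rejected as blind to phosphorylation.

Make the pair by precipitating p21. Even when palbociclib suppresses cellular pRb phosphorylation, T172 phosphorylation and activity survive in cyclin D1 precipitates, and it is p21 precipitates that show the decrease. Confirm the treatment by phospho-pRb over total pRb in whole lysate. Because the pattern has only qualitative support from one line, verify the standards on two-dimensional gels with a general CDK4 antibody, dividing the most acidic spot by total CDK4. Expect a reduced signal, and do not require a blank. Run cyclin D1 precipitates alongside as a separate comparison, in which a faithful antibody should show no drop.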